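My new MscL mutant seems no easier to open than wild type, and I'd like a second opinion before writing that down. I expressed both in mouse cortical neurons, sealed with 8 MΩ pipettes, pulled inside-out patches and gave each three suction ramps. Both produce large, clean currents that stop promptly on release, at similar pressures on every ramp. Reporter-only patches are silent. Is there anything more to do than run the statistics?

Go ahead with the statistics. A false tie between variants is a concern in cell-attached recordings, where early suction often evokes only small bursts, probably because the cytoskeleton restrains the membrane. In that setting you would repeat the ramps until full responses appeared. You pulled your patches off the cell, which already reduces that support, and your currents are large and close promptly from the outset. There is no reason to add a long series of ramps or discard the early ones.

With construct labels hidden, read the pressure at current onset in each sweep that recovers to baseline. Average those readings within each patch and use one value per neuron. Then report the difference between mutant and wild type with its confidence interval.

If the interval excludes a shift large enough to matter to you, conclude that the mutation has no useful effect on threshold in excised patches. If it is wide, the result is inconclusive, and the remedy is to record from more neurons.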